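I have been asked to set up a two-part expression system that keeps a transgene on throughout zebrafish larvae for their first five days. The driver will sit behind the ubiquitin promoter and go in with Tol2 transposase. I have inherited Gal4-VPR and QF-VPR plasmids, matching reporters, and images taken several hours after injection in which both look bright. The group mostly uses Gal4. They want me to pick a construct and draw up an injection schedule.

A quick decision from those images would call the drivers interchangeable and could leave me with no larvae. Early brightness says nothing about later survival. With Tol2 and this promoter, 15 pg of Gal4-VPR plasmid should kill nearly everything by day five, while most embryos tolerate QF-VPR. Since VPR is common to both, the difference points to Gal4's DNA-binding domain, though the mechanism is unknown.

So I will choose QF-VPR. Scheduling more Gal4 sessions would at best yield a few survivors that probably express very little. If the group needs Gal4, I must test much lower doses or restrict when or where it is made. I know of no safe ubiquitous dose.

The direct evidence is from a single lab, so I need my own thresholds. I will try 1, 3, 7.5 and 15 pg with 25 pg of transposase mRNA, using about 100 embryos per condition across three clutches, and count normal, deformed and dead larvae daily. The schedule then follows from larvae required divided by the healthy, reporter-positive fraction, plus spares.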